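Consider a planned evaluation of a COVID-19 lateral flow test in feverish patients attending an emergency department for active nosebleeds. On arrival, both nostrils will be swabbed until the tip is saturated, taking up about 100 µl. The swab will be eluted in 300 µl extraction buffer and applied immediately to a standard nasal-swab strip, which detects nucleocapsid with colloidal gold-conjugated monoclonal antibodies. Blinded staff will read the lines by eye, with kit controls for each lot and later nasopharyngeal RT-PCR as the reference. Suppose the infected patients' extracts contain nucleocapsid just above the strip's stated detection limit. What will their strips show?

Many will probably be read as negative or unreadable, despite containing nominally detectable antigen.

A swab saturated in a bleeding nose carries mostly blood, so 100 µl in 300 µl of buffer gives an extract of up to roughly 25% blood. Nasal strips are typically checked against only a few percent and generally lack a blood-separation pad. Haemoglobin and red cells will stain the membrane, while clots may slow the flow. Near the detection limit, the gold test line is barely visible pink even against white, so a red background can easily hide it. The stronger control line may still appear, making a missed infection look like a valid negative. Swab again after the bleeding stops, or rely on RT-PCR.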